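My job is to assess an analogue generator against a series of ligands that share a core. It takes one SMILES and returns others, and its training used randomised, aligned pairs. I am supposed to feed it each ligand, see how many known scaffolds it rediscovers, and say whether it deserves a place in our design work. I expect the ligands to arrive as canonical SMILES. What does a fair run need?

I should write each ligand core first, force that core as the start of every output, and sample heavily. Using the file as delivered could make me reject a useful model. For ANNalog on an orexin-2 antagonist series, thousands of samples from a canonical input find about a twentieth of the scaffolds. Leading with the core gives about a fifth, and forcing it gives close to a quarter.

The rewriting buys the most, so I will take most care there. I will express the core as a substructure query and locate it in every ligand. Then I will repeatedly permute the atoms with RDKit's RenumberAtoms and export with canonical=False, keeping one string per ligand whose _smilesAtomOutputOrder confirms that the core opens it. Just choosing a core atom as the root will not do, because the string may leave the core before finishing it.

Provided I can control decoding, I will insert the opening core tokens as though the model had already produced them. I must check that they do not lock a position we hope to change.

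I will use multinomial sampling, since it outperforms beam search on such inputs, and request 5,000 outputs each. Fewer would lower recall. A temperature of 1.2 and dropping invalid partial strings will serve, although neither is established as best.

My score for each input is the number of distinct known Bemis–Murcko scaffolds recovered over the number known, with its own scaffold removed from both. I will report the mean.

For another model or very different chemistry, I also need a check on a few dozen ligands at equal budget, comparing recall and core retention across canonical, randomised core-late, core-first and forced-core runs. I would keep canonical strings if they won, and a tie between core-late and core-first would mean randomising suffices for unforced runs.

I will build the rewriting step first and make forced-core sampling my default.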